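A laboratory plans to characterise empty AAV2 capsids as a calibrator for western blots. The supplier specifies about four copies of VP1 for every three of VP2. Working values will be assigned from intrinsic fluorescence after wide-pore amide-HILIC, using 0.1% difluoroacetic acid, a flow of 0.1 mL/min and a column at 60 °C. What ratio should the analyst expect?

The assignment assumes that each slice of a chromatogram holds one member of a closely related family. Where members migrate similarly, a slice includes some of its neighbour and reads too high. Antibody fragments purified from bovine plasma illustrate this: a light-chain species of nearly the same size shares their size-exclusion peak and is counted as product.

In the present case, the inflated slice is VP2's. Heating weakens HILIC retention, and the resulting overlap transfers area from VP1. The analyst should expect roughly half the ratio that a cool column would give, probably with VP2 now the larger. Three visible peaks and tight replicates would give no warning, and every blot calibrated against these values would inherit the bias.

The values should instead be assigned near 25 °C, where VP1 and VP2 resolve almost to baseline. On a 2.1 × 150 mm column, load at 85% acetonitrile and try a gradient from 64.5% to 58.5% over 21 minutes. Divide each area by that protein's tryptophan count, then scale the three results to total 60 copies. This approximate correction lowers VP1:VP2 by about a fifth but cannot undo overlap, so apply it to the cool run.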